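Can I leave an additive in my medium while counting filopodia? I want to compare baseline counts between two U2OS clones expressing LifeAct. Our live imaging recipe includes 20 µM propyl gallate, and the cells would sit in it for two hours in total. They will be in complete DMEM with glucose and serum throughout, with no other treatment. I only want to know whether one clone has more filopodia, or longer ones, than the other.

Yes, you can leave it in. Two hours in 20 µM propyl gallate does not change filopodia in fed, unstimulated U2OS cells, and that matches your dose, timing and medium.

The compound does distort counts when U2OS cells are deprived of glucose and serum. It then adds filopodia on top of those induced by starvation, so people using it as an antioxidant test can wrongly dismiss reactive oxygen species. That response depends on H₂O₂, and they need catalase to test it. Your cells keep both glucose and serum, and you are measuring their resting state, so you have no reason to add catalase or peroxide groups.

Plate the clones at similar densities, give them the same medium for the same time, and use identical microscope settings. Code the files so that you don't know which clone you are scoring. Record filopodia per cell and filopodium length separately, because the clones could differ in only one. Then compare them directly, using your usual imaging recipe.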